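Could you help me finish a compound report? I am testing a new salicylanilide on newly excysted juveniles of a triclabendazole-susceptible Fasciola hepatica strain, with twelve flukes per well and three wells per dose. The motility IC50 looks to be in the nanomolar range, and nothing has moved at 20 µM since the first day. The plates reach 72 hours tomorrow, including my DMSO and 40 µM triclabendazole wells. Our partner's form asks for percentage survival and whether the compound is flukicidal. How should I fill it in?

Keep tomorrow's plates, because you need to stain those flukes before you can answer either question. Salicylanilides can hold juveniles motionless for days without killing them, even at around a thousand times the motility IC50. Your top dose could contain mostly living flukes, while a far less potent compound might kill them all.

Begin by taking the 72-hour movement reading. Express it against the DMSO wells read at that time, as untreated flukes can become more active during culture.

Immediately afterwards, give the same flukes three washes with phosphate-buffered saline at 37°C. Bring them to 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide, and incubate at 37°C for 20 minutes, protected from light. Photograph each well in the green and red channels.

Look at the controls first. The DMSO flukes should be green and the triclabendazole flukes red, and you should not trust the run otherwise. Then score each treated fluke as viable if it is green without red, or dead if it is red without green. Keep a separate tally of ambiguous individuals.

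For each dose, enter 100 × viable flukes / flukes examined, with the counts and number of replicates. Put movement in its own column, and label your IC50 as motility inhibition. Write "flukicidal" only for doses with confirmed death, and call motionless green flukes "immobilised but viable at 72 hours".

If you cannot stain, give the number moving and write "not determined" in the survival box, even though it asks for a percentage. Recommend staining as the next step, since more movement readings will not settle it. Data on how many paralysed juveniles survive are sparse, so do not borrow a figure from a related compound.

Finally, green flukes may never recover or infect. To examine recovery, wash the drug out of a separate set and continue culturing them.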